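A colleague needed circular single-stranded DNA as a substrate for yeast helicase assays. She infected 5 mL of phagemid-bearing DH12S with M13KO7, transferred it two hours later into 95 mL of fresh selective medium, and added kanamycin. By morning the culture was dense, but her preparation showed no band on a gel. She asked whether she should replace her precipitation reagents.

The twentyfold dilution after infection is the detail that matters. With DH12S and M13KO7, the harvest depends on the cells that were originally infected, and dilution can erase it even though the bacteria grow well. Secretion may fade over successive divisions, but that explanation is unproven. Fresh reagents cannot recover particles that were never made.

She should grow all 100 mL to OD600 0.6 before adding helper, since infection at 0.05–0.1 yields several-fold less. The dose in pfu is the multiplicity of infection × OD600 × 8 × 10⁸ × volume in mL. A multiplicity of 4 requires about 1.9 × 10¹¹ pfu, and more is wasted once nearly every cell is infected. After half an hour at rest and 90 minutes of shaking at 37 °C, she should add kanamycin to 75 µg/mL and shake that same flask overnight.

Laboratories disagree about how harmful dilution is. She can check by diluting a small portion separately, then comparing particles from 1 mL of each culture on a gel after SDS and proteinase K treatment.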